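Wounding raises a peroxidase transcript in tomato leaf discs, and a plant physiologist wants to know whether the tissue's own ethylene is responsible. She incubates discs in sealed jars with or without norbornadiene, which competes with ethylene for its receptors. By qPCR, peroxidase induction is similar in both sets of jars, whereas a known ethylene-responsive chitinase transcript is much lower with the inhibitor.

Consider what she would see if both genes depended wholly on ethylene. In a simple saturating model, fractional induction is f = x/(x + E), where x is effective ligand and E is that gene's half-maximal dose. A competitor at concentration B, with dissociation constant K, turns ligand concentration L into x = L/(1 + B/K).

Suppose chitinase has E = L and peroxidase has E = L/500. Lowering x twentyfold takes chitinase from 0.5 to about 0.05, yet peroxidase stays above 0.95. Complete dependence can thus look like independence.

Bringing f below 0.1 requires x < E/9, which rearranges to B > K(9L/E − 1). The necessary dose is therefore set by the peroxidase gene's own E.

Real curves may differ from this model, so she should measure both across an ethylene series in unwounded leaves, down to baseline. She should then find a nontoxic inhibitor level that suppresses peroxidase under a fully inducing ethylene dose covering wound production. Only with that control working does unchanged wound induction support independence from ethylene perception.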